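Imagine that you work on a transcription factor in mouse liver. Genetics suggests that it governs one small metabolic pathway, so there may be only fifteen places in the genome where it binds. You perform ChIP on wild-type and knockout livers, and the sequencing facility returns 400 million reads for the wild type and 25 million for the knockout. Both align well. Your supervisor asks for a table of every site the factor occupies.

Most of you would hand MACS2 everything and trust it to even out the depths. But scaling counts down is a different operation from sampling fewer reads, and with this imbalance you might lose half your sites. The cause is unsettled. Perhaps duplicate removal caps narrow peaks while background keeps accumulating.

So begin by estimating the fragment length, L, through strand cross-correlation. Then comes the step to remember: draw about five random ChIP subsets at one to one and a half times the control's depth. Divide target reads by total reads. Thirty million over 400 million is 0.075, so you type `samtools view -b -s 1.075`, changing the seed before the point each time. As a precaution, do this before removing duplicates.

Call every subset against the knockout at q = 0.05, and call the entire library alongside them. If more reads give you fewer peaks, that call must not define your table.

How do you know that such a short table is complete? Call the subsets again with `-p 0.001 --scale-to large --nomodel --extsize L`. You will get hundreds of candidates or more, largely noise. Put every pair of lists through irreproducible discovery rate analysis, which asks whether peaks rank consistently, and keep those that reliably pass 0.01. If they match your default subset calls, strict thresholds probably aren't why the list is short. Otherwise, explore other depths for a stable answer.

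Now look at both tracks around the pathway's genes, since weak sites can still escape, and list those separately. Confirm your sites in another mouse, because subsets inherit their library's artifacts. Don't panic if under 1% of reads fall in peaks or the normalized strand coefficient is below 1.05. Sparse binding does that, and relative strand correlation tells you more.

Finally, this advice rests on one factor and an early MACS2 release, so measure the loss yourselves. With balanced libraries, broad marks or thousands of sites, subsampling may only reduce sensitivity.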